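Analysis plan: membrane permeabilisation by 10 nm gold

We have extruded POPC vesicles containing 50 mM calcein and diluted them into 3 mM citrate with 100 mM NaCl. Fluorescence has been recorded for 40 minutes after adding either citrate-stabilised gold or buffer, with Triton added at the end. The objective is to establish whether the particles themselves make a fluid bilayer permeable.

The primary comparison will be particle-induced release in NaCl against release in sucrose. Citrate-stabilised gold can make phosphocholine vesicles leak in saline while causing negligible leakage in low salt. Because salt alone leaves vesicles sealed, our existing blank cannot expose this joint effect.

We will exchange one vesicle batch into buffered sucrose, then record it in both media, with and without gold. Buffer, pH and particle-to-lipid ratio will be identical, and both media will match the measured osmolarity of the loading solution. A further pair without either osmolyte will test for protection by sucrose, with its blank tracking osmotic leakage.

Percentage release will be 100 × (F − Fblank)/(FTriton − Fblank), using each medium's own blank and lysed signal.

Release confined to NaCl will be reported as salt-dependent leakage. Release in both media will show that added salt is unnecessary. Until then, conclusions apply only to our saline buffer.

Gold can bind and bend membranes without releasing dye, so we will assess binding and aggregation separately by electron microscopy, light scattering and plasmon absorption.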